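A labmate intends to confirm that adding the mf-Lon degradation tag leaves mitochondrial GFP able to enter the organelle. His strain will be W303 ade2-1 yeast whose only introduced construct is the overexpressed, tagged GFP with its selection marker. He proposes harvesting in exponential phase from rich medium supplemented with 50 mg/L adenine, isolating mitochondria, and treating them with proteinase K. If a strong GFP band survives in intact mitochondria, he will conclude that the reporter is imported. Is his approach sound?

Yes, and he should keep his growth conditions. Adenine matters when W303 ade2-1 cells also express mitochondrial mf-Lon, the Mesoplasma florum protease that recognizes this tag. In those cells, overexpressed tagged GFP is visibly depleted only once adenine runs low, and a well-supplemented exponential culture gives the false impression of a dead protease. His strain contains no mf-Lon, and his question concerns where the reporter sits. Plentiful adenine gives him healthy cells with little of the red pigment that ade2 mutants otherwise accumulate.

He can run an ordinary protection assay.

1. Grow and harvest the cells as proposed. Isolate mitochondria gently, keep them cold, and measure their protein concentration.
2. Prepare three 300 µg portions, each in 40 µL of 0.6 M sorbitol, 20 mM HEPES pH 7.4. Include detergent in the third to open the membranes.
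3. Give the first portion 5 µL of buffer. Give the other two 5 µL of 0.5 mg/mL proteinase K, and leave all three on ice for 10 minutes.
4. Stop digestion by adding 5 µL of 100 mM PMSF to each.
5. Pellet and wash the intact mitochondria. Precipitate the protein from the whole detergent sample, since its contents are now in solution.
6. Blot equivalent amounts for GFP, an exposed outer membrane protein and a protease-sensitive matrix protein.

The outer membrane marker should disappear with proteinase K alone, while the matrix marker should disappear only when detergent is also present. Folded GFP is itself fairly resistant to digestion, which is why the wash and the markers belong in the routine procedure. If mature GFP stays with the treated, washed mitochondria as the matrix marker does, he can read that as import. He should start the cultures in the adenine-rich medium he chose.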